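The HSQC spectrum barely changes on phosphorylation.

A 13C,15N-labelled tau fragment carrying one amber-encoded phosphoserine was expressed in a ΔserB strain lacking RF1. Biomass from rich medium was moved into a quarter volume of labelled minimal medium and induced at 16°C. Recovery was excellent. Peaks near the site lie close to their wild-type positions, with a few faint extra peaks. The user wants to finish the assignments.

The faint peaks may be the phosphoprotein. In cells without release factor 1, near-cognate tRNAs read the amber codon, and high-density labelling can leave up to nine molecules in ten without phosphoserine. Good recovery conceals this, and phosphatase inhibitors will not help.

Pause the assignments and compare the sample with wild-type protein by Phos-tag electrophoresis. Occupancy is the retarded band's intensity over the total for both bands. Use mass spectrometry to look for a replacement residue such as glutamine.

If misreading is confirmed, change the culture method.

1. Grow fresh cotransformants overnight in glucose-rich, non-inducing medium.
2. Seed complete labelled medium directly at 1:100, omitting the biomass transfer.
3. Grow at 37°C to OD600 0.6–0.8, then add 1 mM IPTG.
4. Stay at 37°C, moving towards 25°C only for solubility.

Occupancy can reach about 80–90%, but may vary by site. Before spending isotope, screen 25, 30 and 37°C with short and overnight harvests in unlabelled medium, selecting on occupancy. Verify the replacement sample before recording spectra.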